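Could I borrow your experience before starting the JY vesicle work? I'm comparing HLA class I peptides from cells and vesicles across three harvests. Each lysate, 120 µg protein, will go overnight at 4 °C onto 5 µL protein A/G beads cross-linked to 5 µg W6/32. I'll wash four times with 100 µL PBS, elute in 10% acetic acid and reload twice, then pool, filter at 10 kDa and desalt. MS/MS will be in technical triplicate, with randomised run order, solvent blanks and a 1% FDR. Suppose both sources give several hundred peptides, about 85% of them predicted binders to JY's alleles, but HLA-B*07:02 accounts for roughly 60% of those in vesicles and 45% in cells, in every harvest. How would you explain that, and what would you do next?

I'd read that as a real tilt towards HLA-B*07:02 ligands in the vesicles, most simply because they carry more B*07:02 relative to A*02:01 than the cells do.

With only 120 µg, I do wonder about nonspecific peptides making up more of the list. But background would mostly fail binding prediction, and you have about 85% predicted binders in both sources. Only a few percent of random peptides would pass for a given allele, so contaminants could hardly supply a 15-point shift, especially towards a motif as distinctive as proline at position 2. Both samples also get the same input and handling, and the difference repeats in every harvest. I'm comfortable that these are ligands.

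Next I'd check that the shift appears in summed peptide intensities, treating the three harvests as the replicates. Then I'd measure the B7-to-A2 protein ratio in cells and vesicles, using allele-specific antibodies or targeted MS of the heavy chains. A higher vesicle ratio would support preferential incorporation of B7, while an unchanged one would point towards differences in peptide diversity or complex stability.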